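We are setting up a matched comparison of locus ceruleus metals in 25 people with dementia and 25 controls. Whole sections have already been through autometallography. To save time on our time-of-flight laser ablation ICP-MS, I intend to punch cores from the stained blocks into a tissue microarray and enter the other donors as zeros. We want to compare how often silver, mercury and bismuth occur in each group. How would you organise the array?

Give all 50 donors a place on it, because those zeros would be unmeasured values. Staining depends on metal being in a reactive inorganic form, and a time-of-flight instrument registers other forms too. Plan for something like half or more of your unstained donors to yield a signal, with silver the likeliest. If chemical form differs between groups, your shortcut could create or conceal an association. The proportion is poorly established, so estimate it separately in each group.

1. Use histology to guide each punch, record its side, and mix the groups across the array. Do not rely on iron to confirm that you hit the nucleus.

2. Cut consecutive 7 µm array sections for fresh staining and ablation, so that both examine the same core.

3. Stain alongside known positive tissue, and keep a counterstain-only slide for recognising neuromelanin. For each core, count the percentage of neurons reaching ten grains.

4. Start with a 50 µm spot and extract silver-107, mercury-201 and bismuth-209, with phosphorus as a guide to cellularity. Establish your instrument's detection limits.

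5. Call the maps blind to stain and diagnosis, using blanks and surrounding tissue for cutoffs. Every core has a cut rim, so distrust signal there and require an anatomical pattern. Compare questionable silver with mass 109 and processing blanks.

6. Build a two-by-two table of stain against map for each group. The missed fraction is map-only donors divided by all stain-negative donors, with a binomial interval. Then compare groups using the measured maps, preserving the matching.

7. Provided controls worked, interpret map-only cores as probably holding unreactive metal, which only speciation can confirm. Stain-only cores probably hold deposits too sparse to map, and double negatives are reported as undetected.

8. In double positives, the grains remain unidentified. Apply potassium cyanide to another section under approved safety procedures, then stain it. Attribute grains to silver only if they disappear, since remaining grains indicate mercury or bismuth.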